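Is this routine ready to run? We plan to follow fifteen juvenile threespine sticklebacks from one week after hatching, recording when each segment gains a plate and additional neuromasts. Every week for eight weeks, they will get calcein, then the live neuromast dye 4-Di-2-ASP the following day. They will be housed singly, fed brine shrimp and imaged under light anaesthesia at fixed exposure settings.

**Best answer:** You are relying on a live label working as well on its eighth application as on its first. Whenever that is untested, a change in staining can be misread as a change in the animal, however constant the camera settings.

With the related dye DASPEI, repeated use in sticklebacks is reported to make neuromast labelling unreliable. Labs have had mixed results and the cause is unknown, so I can only suspect the same of your dye. If it does happen, new neuromasts will be recorded late and existing ones may seem to disappear.

Run a check before trusting individual histories. Restain some fish for the full eight weeks, comparing them along the way with siblings of equal plate count stained for the first time. Their counts should agree if repetition is harmless.

To start collecting now, follow plates in your fifteen with calcein alone, using 0.2% for 10 minutes weekly. Chart neuromasts in four additional fish each week, giving calcein and then the neuromast dye once, and retire each after imaging.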